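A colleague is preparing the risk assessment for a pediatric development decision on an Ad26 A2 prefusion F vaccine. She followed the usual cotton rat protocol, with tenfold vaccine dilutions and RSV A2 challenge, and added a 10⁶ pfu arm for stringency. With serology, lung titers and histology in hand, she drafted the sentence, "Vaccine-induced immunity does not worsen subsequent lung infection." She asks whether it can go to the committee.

That sentence requires seropositive animals with lung virus, so count those first. Expect almost none: matched protection withstands the tenfold inoculum, which tends only to increase background alveolitis. To obtain them, combine RSV B Wash 18537 at 10⁵ pfu with barely seroconverting doses, around 2×10⁵ to 6×10⁵ particles. Neither change suffices alone, and this narrowly established range needs piloting with her lot. She should base the statement on that subgroup, compared with mock, prior-infection and formalin-inactivated controls, and tell the committee that rodents cannot exclude infant risk.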